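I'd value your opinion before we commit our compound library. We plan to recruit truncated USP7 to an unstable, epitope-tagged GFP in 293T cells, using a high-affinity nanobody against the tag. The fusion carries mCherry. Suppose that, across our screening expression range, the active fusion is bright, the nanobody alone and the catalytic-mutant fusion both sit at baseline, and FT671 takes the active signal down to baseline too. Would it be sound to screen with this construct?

Yes. The concern with high-affinity recruitment is that a dead enzyme can protect the reporter almost as well as a live one, while potent inhibitors barely register. That happens when vhhGFP4 holds truncated USP7 on Ub-R-EGFP in 293T cells, but other binders and reporters need not share it.

Your catalytic-mutant fusion answers the question. It has the bulk and binding surfaces that the nanobody alone lacks, and it still stays at baseline. Full suppression by FT671 also shows that you can detect inhibition at the expression levels you will use. Weakening this binder could cost signal and would fix nothing.

Keep the DNA amounts unchanged. Put vehicle, the dead fusion and 10 μM FT671 on every plate, and allow at least 16 hours of treatment. Read the cells 24 hours after transfection, comparing GFP at matched mCherry, and retest hits in a dilution series. Keep your tight tether and start the screen.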